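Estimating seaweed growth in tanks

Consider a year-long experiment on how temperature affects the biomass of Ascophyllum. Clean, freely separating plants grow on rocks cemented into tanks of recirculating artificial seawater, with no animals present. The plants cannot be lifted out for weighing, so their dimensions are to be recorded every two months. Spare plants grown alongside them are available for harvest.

The appropriate predictor is the standard one, length multiplied by the square of maximum circumference. In harvested plants, its scatter on a logarithmic scale is roughly half that of length multiplied by basal circumference.

The basal measurement, taken 2–3 cm above the holdfast, has its place in permanent shore plots subject to mussel settlement. Experience in that setting suggests that mussels exaggerate maximum girth and that heavily colonised shoots may tear when separated. Although the tank experiment also involves repeated measurement of attached plants, its artificial seawater brings in no mussel larvae, and the shoots part freely. There is consequently no reason to accept the weaker predictor.

At each session, measure from the holdfast to the longest tip, gather the shoots, and tape the bundle at its widest point under consistent tension. Measure, harvest and weigh spare plants covering the same size range, and regress log mass on log(length × maximum circumference²). Convert the experimental readings to mass with a correction for back-transformation bias, and compare the gains among temperatures.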